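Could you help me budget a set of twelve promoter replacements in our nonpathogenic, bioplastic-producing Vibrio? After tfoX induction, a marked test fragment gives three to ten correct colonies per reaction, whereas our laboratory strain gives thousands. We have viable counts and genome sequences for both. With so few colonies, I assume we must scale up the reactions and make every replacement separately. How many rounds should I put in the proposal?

Hold the estimate until you know whether that low yield is easily fixed. Your producer may be short of QstR, which cells need alongside TfoX to import and integrate DNA. Larger reactions would leave that shortage in place.

1. Build an inducible operon with tfoX followed by qstR. Test it against your current plasmid and empty vector in both strains, giving each 300 ng of donor with matching 3 kb flanks.

2. Compare resistant colonies per viable cell across replicates on a log scale. A hundredfold improvement is possible in the producer, but support is too narrow to budget on it. The laboratory strain is unlikely to benefit much.

3. If yield remains poor, check dense cultures with a LuxR-responsive fluorescent reporter. A weak signal justifies trying a luxO deletion, followed by fresh growth and polymer measurements. For continued failure, confirm competence gene induction before pursuing the nuclease Dns.

4. Under the best condition, co-transform one unselected promoter replacement with the marker and genotype the resistant colonies. Base your rounds and screening costs on the fraction carrying that replacement, because more marker colonies do not guarantee efficient multiplexing.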